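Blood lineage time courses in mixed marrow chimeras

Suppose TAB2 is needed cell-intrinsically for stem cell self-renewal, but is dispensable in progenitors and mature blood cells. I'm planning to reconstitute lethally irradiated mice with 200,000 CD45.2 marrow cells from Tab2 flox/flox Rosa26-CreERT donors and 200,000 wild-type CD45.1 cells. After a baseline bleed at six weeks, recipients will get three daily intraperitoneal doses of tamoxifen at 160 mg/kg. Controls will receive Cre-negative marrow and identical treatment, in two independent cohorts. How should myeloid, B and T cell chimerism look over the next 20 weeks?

CD45.2 chimerism should fall progressively from roughly 50%, while controls stay near baseline. Existing progenitors will sustain output initially. Myeloid cells, especially short-lived neutrophils, should decline first, over roughly one to three months, followed by B cells and then long-lived T cells.

Could stem cells that escape deletion refill the blood and hide this? That can happen when they are the only functional stem cells left. Here they face an abundant wild-type population and have no advantage over it, so both expand in proportion. If, for illustration, 10% escaped from an equal starting mixture, donor chimerism would settle near 5/(5 + 50), or 9%. Masking the defect would require most cells to escape, which is unlikely with this tamoxifen regimen.

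Escape therefore only sets the floor. By 20 weeks, expect markedly reduced myeloid chimerism, a substantial but lagging B cell decline, and a smaller, continuing T cell decline, with no rebound toward control levels.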